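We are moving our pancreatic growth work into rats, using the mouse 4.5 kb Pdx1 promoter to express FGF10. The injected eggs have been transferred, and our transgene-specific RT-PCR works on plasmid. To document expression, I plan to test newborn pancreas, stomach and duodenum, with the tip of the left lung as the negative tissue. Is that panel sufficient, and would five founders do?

An expression pattern depends on the cargo as well as the promoter. FGF10 can apparently preserve progenitors that would otherwise use Pdx1 only faintly and briefly. In mice, this construct consequently malforms the lung in around half of founders, sometimes in just one lobe, and can kill at birth. Whether rats behave alike is uncertain, so design your panel to find out.

Collect shortly before term and keep every founder. Alongside the three digestive organs, take each lung lobe separately, noting its size and the spacing of its terminal branches. Divide each between RT-PCR and sections. Hybridize for the transgene at several depths, because producing cells may sit in small clusters, and co-stain for FGF10 and PDX1 to look for a retained early population. Use nontransgenic littermates for your negative tissue.

The chance of seeing at least one affected founder among n is 1 − (1 − p)^n. Five gives about 97% if the frequency p is one half, but you will need more if it is lower in rats.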